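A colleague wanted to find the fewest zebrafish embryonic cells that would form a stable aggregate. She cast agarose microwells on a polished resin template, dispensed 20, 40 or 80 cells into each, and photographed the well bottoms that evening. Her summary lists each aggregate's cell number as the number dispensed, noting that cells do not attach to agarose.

Those figures are upper bounds. Withdrawing even a polished or coated template can scar the gel, and rough walls trap cells without any attachment. Perhaps a tenth to a half are stranded, mostly for days, so her true minimum could be smaller. That range is tentative and may not carry over to zebrafish cells. She should count test dispenses, image several wells per casting from rim to floor, and subtract cells outside the aggregate from those delivered. The dispensed number stands only if she finds the walls clear.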